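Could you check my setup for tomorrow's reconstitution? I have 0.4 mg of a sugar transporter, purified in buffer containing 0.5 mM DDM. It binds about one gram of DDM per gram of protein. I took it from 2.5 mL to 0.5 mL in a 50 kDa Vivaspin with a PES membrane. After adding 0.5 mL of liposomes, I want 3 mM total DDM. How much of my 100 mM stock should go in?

A quick calculation would leave you with about half the stock you need. It would assume that 70 kDa micelles stay above a 50 kDa membrane, giving 2.5 mM free DDM. However, micelle mass is a poor guide, and dilute DDM goes through your particular device essentially unhindered.

1. Choose the concentration factor, cf, by device and starting concentration. It runs from zero for free passage to one for full retention. Use zero here. With 50 kDa regenerated cellulose or 30 kDa PES you would need roughly 0.6, so confirm the label on the unit.

2. Calculate free DDM as initial × [1 + cf × (n − 1)], with n being your fivefold concentration. It remains 0.5 mM, which is 0.25 µmol in 0.5 mL.

3. Add the bound DDM, which stays with the transporter. At 511 g/mol, 0.4 mg is 0.78 µmol, bringing the total to 1.03 µmol.

4. Calculate the stock volume as (target × mixture volume − amount present) / (stock − target). For your 1.0 mL mixture, this is (3 − 1.03) / (100 − 3) mL, or about 20 µL. Assuming full retention would have given 10 µL.

5. Verify the factor, because the evidence behind it is limited. Spin 2.5 mL of buffer alone in the same way and assay the feed, retentate and filtrate. The amounts should balance, and cf = (final − initial) / [(n − 1) × initial].

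6. Assay the real sample if you can spare some, since abundant protein, lipid or fouling may increase retention. In proton NMR, compare the one-proton DDM signal at 5.34 ppm with 1 mM DSS, using integrals per proton and correcting for dilution. Keep DDM above about 0.2 mM in the tube. Avoid the alkyl signals, which overlap with protein.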